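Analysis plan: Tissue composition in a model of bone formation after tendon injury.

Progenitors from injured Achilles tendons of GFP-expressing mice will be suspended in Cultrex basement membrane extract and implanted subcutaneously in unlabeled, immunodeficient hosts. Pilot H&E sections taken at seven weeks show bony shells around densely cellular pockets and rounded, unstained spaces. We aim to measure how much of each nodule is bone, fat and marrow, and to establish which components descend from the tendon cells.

**Primary classification.** No space will be scored as fat by shape. Cultrex is a Matrigel-like material, and retained gel may look as empty as an adipocyte after processing. Measuring all clear area could therefore produce a fat fraction that is wholly false.

Each histology specimen will be divided at harvest between frozen and paraffin processing. Oil Red O will be run on frozen sections only, because paraffin processing extracts lipid, and perilipin on both. Identically handled adipose tissue must stain positively in every run. Spaces with perilipin-positive rims and supporting lipid staining will count as adipocytes, and their area will be divided by nodule area. Spaces negative for both will be reported as non-adipocytic, probably residual matrix. Untested spaces will remain unidentified.

**Cellular pockets.** An inflammatory infiltrate is also densely cellular, so pockets will be compared with native marrow for megakaryocytes, blood-filled sinusoids, and erythroid, granulocytic and lymphoid precursors. Vascular endomucin and stromal CXCL12 will be supporting evidence. Separate fresh nodules will be analyzed by cytometry for lineage-negative, Sca-1-positive, c-Kit-positive cells, with myeloid and erythroid progenitors resolved by CD34 and CD16/32. Collection on days 2, 7, 14, 28 and 49 will test whether progenitors persist as inflammation subsides. Because they may become rare, we will record as many events as late samples allow.

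**Lineage.** Once tissues are identified, GFP will be co-stained with osteopontin for bone and collagen II for cartilage, the latter on days 7 and 14. Blood cells are expected to be CD45-positive and GFP-negative. Tendon cells will be credited only with verified, GFP-positive tissues.

**Interpretation.** Evidence for gel mimicking fat is narrow and indirect, so cell-free plugs will be examined for similar spaces. True fat remains possible, and its absence will not exclude adipogenic potential. Qualifying pockets will be termed marrow-like, since a functional niche claim requires long-term reconstitution.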